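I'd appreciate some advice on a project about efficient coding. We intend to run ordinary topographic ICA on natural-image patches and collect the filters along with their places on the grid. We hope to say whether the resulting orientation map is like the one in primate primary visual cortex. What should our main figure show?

Show orientation at each unit's receptive-field center, next to the grid. Get centers and angles from Gabor fits, use cyclic colors and leave the points unsmoothed. This model's grid domains vanish in that view, so the grid alone exaggerates the match. The cause is probably retinotopy that holds only locally, but scatter and sparse sampling remain candidates. Don't reject the model on scrambling alone, as it's unsettled whether V1 would fare better. Make both panels first, and limit your claim to what they jointly support.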